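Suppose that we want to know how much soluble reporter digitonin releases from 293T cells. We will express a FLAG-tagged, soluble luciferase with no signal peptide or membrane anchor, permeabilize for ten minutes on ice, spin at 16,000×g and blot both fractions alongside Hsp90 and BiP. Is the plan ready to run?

The plan infers location from recovery in a supernatant, an inference that overcounts when a second compartment carries the same protein into the same tube. For proteins that enter the ER, this is a real problem. Transport vesicles stay suspended at 16,000×g even when BiP pellets, and their cargo makes the signal an upper bound on free protein extracted.

That error needs the protein to be vesicle cargo. This luciferase has nothing to direct it into the ER, so the suspended vesicles are not carrying it through the secretory pathway. Proceed with the single spin, for 10 minutes at 4°C. Load equal cell equivalents, and calculate release as the supernatant signal divided by the sum of both fractions.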